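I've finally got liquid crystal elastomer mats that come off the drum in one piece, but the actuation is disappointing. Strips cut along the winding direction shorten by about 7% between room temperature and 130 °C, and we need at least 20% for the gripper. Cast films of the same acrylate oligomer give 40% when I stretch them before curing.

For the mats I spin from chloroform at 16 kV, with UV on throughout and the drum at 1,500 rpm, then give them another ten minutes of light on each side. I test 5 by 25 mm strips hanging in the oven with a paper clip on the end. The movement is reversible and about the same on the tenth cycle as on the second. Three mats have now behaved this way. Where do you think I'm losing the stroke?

You're most likely losing it by crosslinking poorly aligned mesogens. Your films are stretched first, whereas the fibers can lose their alignment from spinning before they gel. I'd work through these in order:

1. Alignment within the fibers is low. Try curing faster, with more light or initiator. If you spin in air and the oligomer's Tg is below room temperature, also try warming the drum to about 50 °C, staying below the uncured clearing point. This may speed curing more than relaxation, so compare the stroke with an unheated run. Failing that, use just enough UV during spinning to prevent merging, then stretch the mat 50 to 100% along the winding direction and give the final cure while clamped at room temperature. Keep it dark until stretched, and try several strains on strips from one mat.

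2. The fibers themselves are poorly aligned. At 1,500 rpm, a 5 cm drum moves at only 4 m/s. If SEM shows waviness or a spread beyond about 20 degrees, raise the speed stepwise, stopping short of breakage.

3. The load is too small. A paper clip may not fully extend the strip on cooling. Try roughly 10, 30 and 100 kPa, calculating the solid cross section from mass, length and polymer density.

Do the load test first, since it needs no new mat, and measure between ink marks. Reaching 20% would mean a return spring in the gripper may suffice. Otherwise, straight, parallel fibers in SEM point to the first cause.

If lightly cured mats tear on stretching, twist them into yarns and finish curing under tension, or build the gripper from thin stretched films.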